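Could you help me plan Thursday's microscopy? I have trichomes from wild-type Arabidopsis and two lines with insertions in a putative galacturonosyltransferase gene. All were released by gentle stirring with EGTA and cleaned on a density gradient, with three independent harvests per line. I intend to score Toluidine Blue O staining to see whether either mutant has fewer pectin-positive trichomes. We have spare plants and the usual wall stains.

Set up the staining at least an hour before your microscope slot. After only a few minutes, most stirred trichomes are faint even when they contain pectin, and gradient cleaning does not change that. Intact walls probably delay dye entry, so a quick score could rank your lines by fragility.

1. Wash the cells into phosphate-buffered saline. Using a cut tip, combine 20 µL with 20 µL of 0.02% (w/v) Toluidine Blue O.
2. On Wednesday, incubate aliquots of each line in darkness for 5, 30, 60 and 120 minutes. The one-hour recommendation has only qualitative support, and your mutants may differ.
3. On Thursday, give every sample the same incubation, an hour or more, long enough for all three positive fractions to have stopped rising.
4. Tally pinkish purple, faint and clear cells separately under bright field.
5. Include bead-vortexed trichomes to verify the dye. They should color in five minutes, which does not imply more pectin.

If a mutant remains weak after prolonged staining and also stains poorly with Ruthenium Red, measure its pectin chemically.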